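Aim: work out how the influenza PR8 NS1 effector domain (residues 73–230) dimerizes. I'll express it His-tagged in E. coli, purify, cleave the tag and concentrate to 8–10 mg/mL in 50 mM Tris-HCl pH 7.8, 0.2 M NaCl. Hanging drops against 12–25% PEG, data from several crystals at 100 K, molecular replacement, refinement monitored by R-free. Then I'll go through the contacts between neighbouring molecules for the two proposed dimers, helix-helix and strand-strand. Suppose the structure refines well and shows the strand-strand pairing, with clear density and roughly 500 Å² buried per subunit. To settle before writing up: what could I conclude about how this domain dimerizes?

Let's start with what we measure. Clear density and a good R-free tell us that the strands really pair in this crystal. But every molecule in a crystal must touch its neighbours, and an exposed β-strand edge can readily pair with another at these concentrations in PEG. Could we be looking at packing?

To dismiss that, we'd want an interface well beyond ordinary lattice contacts. Stable homodimers usually bury roughly 800 Å² or more per subunit, while packing contacts commonly bury a few hundred. Our 500 Å² fits either packing or a weak dimer, so the ambiguity is substantial. Several crystals of the same form only repeat the same lattice. We should also search all symmetry mates for the helix-helix contact around Trp187, since both contacts can coexist in one crystal.

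So we can conclude that the domain forms a strand-strand contact in this crystal, but we haven't established how it dimerizes in solution or excluded the helix-helix model. To decide, we'd run analytical ultracentrifugation or SEC-MALS across concentrations, comparing wild type, W187A and a strand-interface mutant, and checking that each is folded. If only W187A becomes monomeric, the helix-helix interface makes the dimer and our strand pairing is most likely packing.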